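Soon after a mouse's heart attack, most activated fibroblasts still lack the glow of their activation reporter, probably because it trails the protein it tracks. Sorting by fluorescence mixes them with resting cells, shrinking the differences between groups.

Human neurons grafted into mouse brain can lose their reporter as they mature. Recording only bright cells overlooks them and may understate the graft's connections. Both tools cover fewer cells than their users suppose.

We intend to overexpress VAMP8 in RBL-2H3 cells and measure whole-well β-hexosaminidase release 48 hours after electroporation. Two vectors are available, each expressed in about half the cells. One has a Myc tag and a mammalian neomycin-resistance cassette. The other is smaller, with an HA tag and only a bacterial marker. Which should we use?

Either vector leaves coverage incomplete, and overlooked cells distort conclusions about the whole group.

| System | Cells missed | Error |
|---|---|---|
| Heart | Dark activated fibroblasts | Contrast shrinks |
| Graft | Dark neurons | Connectivity possibly understated |
| Well | Untransfected secretors | Effect roughly halves |

VAMP8 could thus seem inactive. The first two cases call for better identification, but a shared supernatant calls for removing the missed cells.

Take the neomycin vector, because it permits selection within a transient experiment. Just one day of G418 can leave these cultures nearly 90% positive. At least double the starting cells, let them recover for 24 hours, and give 0.6 mg/ml until hour 48. Select the empty-vector control too, then wash and compare equal numbers of live cells.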